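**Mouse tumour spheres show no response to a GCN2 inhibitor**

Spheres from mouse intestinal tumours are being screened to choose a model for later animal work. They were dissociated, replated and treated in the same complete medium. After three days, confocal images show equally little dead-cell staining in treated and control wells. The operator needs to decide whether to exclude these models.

**Possible cause.** Replating medium often contains the ROCK inhibitor Y-27632. In human colon cancer spheres, it can all but eliminate the central cell death that follows three days of GCN2 inhibition. The evidence is limited, findings differ among groups, and mouse cultures may behave differently, so verify interference locally.

**Remedy.** The first two steps matter most.

1. Allow around three days for compaction, then wash off Y-27632 ahead of treatment. Leave nutrients unchanged. Gradients within a dense sphere can already make its centre reliant on GCN2, and cutting amino acids does nothing to remove the supplement.
2. For every model, prepare a vehicle and inhibitor pair with Y-27632 and another pair without it. Confirm that omission is harmless and that sphere dimensions and packing match.
3. Apply live/dead stains at 72 hours. Measure interior and periphery separately, using corrected dead-cell fluorescence = integrated density − (object area × mean background). Compare within pairs. Killing restricted to the unsupplemented pair identifies masking.
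4. Check Trp53, the mouse counterpart of TP53, and run a wild-type spheroid known to respond. Functional p53 appears necessary, so deleted or mutant models may never show killing.
5. Verify central apoptosis by staining for cleaved caspase-3.
6. Where results stay flat, establish that the inhibitor blocks ATF4 accumulation on starvation. Do not select models by survival in restricted glutamine, where GCN2 inhibition is reported both to kill and to protect. Exploratory runs need a starved vehicle group, scoring for either outcome, and knockdown to confirm any killing.
7. Assay growth in its own right. GCN2 can promote division in nourished cells independently of ATF4. Inhibitors vary in this respect, so compare with knockdown.

**Interim record.** State that no killing was seen with Y-27632 present and that sensitivity remains unknown. Exclude no model on that basis.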